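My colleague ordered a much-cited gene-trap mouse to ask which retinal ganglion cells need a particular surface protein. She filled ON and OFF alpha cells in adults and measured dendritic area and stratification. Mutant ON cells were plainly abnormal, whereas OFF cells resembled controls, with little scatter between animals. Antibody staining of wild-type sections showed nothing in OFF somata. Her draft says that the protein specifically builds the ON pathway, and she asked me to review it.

Most people would first add more OFF cells to firm up the negative result, trusting the ON defect as proof that the gene is gone. But traps usually leave coding exons intact, and splicing around the cassette may supply enough protein for an entire cell type. Small scatter cannot exclude that. Her claim needs a verified germline deletion, so I recommended this plan.

1. Choose a floxed allele that disrupts the coding sequence early when recombined, and mate carrier males with Sox2-Cre females.
2. Identify pups carrying the deletion, then backcross for about five generations to remove Cre and standardize the background.
3. Intercross heterozygotes. Expect one quarter nulls and one quarter wild types. If viability is normal, 40 pups give roughly a 90% chance of at least six of each.
4. Verify protein loss on a western blot, using a validated antibody or epitope tag.
5. Measure area and stratification in both cell types alongside trap mice of the same age and background. Keep heterozygotes separate, since one lost copy may matter. This is the deciding comparison: OFF defects in the null mean the requirement is shared, while agreement between alleles supports keeping the trap.
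6. Assay the trap for correctly spliced transcript and full-length protein, because phenotypes are only indirect evidence of leakage.
7. Reexamine OFF cell expression through development by tagged allele or single-cell sequencing. Image complete cells, as an adult section through the soma can miss early or dendritic protein.
8. To locate the protein's source, delete the gene in candidate populations singly and together, comparing each with the null, because neighbors may compensate. Pair the floxed allele with the deletion and use deletion heterozygotes as the baseline. A trap might add its own effects, although evidence for that is weak.

For now, her draft should say that no OFF defect was detected with this allele.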